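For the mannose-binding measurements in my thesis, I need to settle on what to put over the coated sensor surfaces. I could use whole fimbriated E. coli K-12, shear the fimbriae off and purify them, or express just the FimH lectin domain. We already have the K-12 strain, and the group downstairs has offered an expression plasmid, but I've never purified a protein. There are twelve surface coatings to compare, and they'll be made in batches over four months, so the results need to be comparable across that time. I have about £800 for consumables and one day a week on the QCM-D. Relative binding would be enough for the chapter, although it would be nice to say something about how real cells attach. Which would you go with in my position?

I'd use whole fimbriated K-12, grown as one large batch and frozen in single-use aliquots. That gives you relative binding and real cell attachment within budget, without learning purification. The catch is that QCM-D signals from bacteria aren't proportional to mass, and frequency shifts can even be positive, so record dissipation and count attached cells by microscopy too.

Spend your first two instrument days on a pilot:

- Grow the strain in static LB at 37°C for two or three 24 to 48 hour passages to favor fimbriation. K-12 strains vary, so confirm that yours agglutinates baker's yeast and that mannose blocks this.
- Freeze around 60 aliquots in 15% glycerol at minus 80. Thaw, wash gently and use without regrowth, which would change the fimbriated fraction. Avoid vortexing, and check that thawed cells bind about as well as fresh ones.
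- Start at an OD600 of 0.2 in PBS, flowing at 50 µL/min and 25°C for 30 to 60 minutes, followed by a fixed rinse.
- Check specificity with a mannose-free coating and with cells in 50 mM methyl alpha-D-mannoside.

For the comparison, include the same reference coating every day and express binding relative to it. Aim for three independently coated sensors per coating, spread across batches where possible. Price the sensors first, since they could swallow the £800 unless you can strip and reuse them.

I'd switch to the FimH lectin domain if the pilot is too noisy or you later need affinities, provided the group downstairs will guide the purification. One frozen prep is very consistent, but the isolated domain is locked in a high-affinity state and may rank surfaces differently from cells under flow. I'd skip sheared fimbriae, which need purifying and still vary in length and aggregation.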